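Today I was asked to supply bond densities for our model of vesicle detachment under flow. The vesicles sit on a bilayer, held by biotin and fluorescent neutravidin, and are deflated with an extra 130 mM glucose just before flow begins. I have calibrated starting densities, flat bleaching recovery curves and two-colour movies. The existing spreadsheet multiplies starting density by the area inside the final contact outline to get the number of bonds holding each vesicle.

That multiplication assumes bonds fill the whole outline. The flat curves make it tempting, but they describe unloaded bonds. A shock this large should raise blisters, and stretching drives bonds out of them much more strongly than diffusion could. The outline then grows mainly by the addition of empty area, so the spreadsheet would count bonds that do not exist. If holes approach half the patch, it could roughly double the count.

I need the area that still adheres. I will find dark holes in the neutravidin channel, confirm domes in the lipid channel and subtract those areas from the outline. In dense contacts I must look closely at the edge, where small holes gather.

If bonds are conserved, the new density is starting density × initial area ÷ remaining adhered area, and their number is unchanged. Conservation has not been widely checked, so I will compare background-subtracted, bleaching-corrected intensity totals before and after deflation and flag any losses. I will use the last frame before flow, since bonds on supported bilayers may break over several minutes.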